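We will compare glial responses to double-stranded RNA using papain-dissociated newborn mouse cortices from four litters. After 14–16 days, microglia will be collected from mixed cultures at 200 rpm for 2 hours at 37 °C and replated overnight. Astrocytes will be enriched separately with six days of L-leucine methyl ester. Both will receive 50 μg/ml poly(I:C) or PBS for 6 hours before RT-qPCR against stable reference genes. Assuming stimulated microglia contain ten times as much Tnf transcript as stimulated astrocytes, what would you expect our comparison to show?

The comparison should show roughly tenfold more Tnf transcript in stimulated microglia than in stimulated astrocytes. With stable references and efficient amplification, that corresponds to a normalized Ct about 3.3 cycles lower in microglia.

Astrocytes shaken off with the microglia could dilute this difference, but they would have to supply a large share of the RNA to matter. After 14–16 days, astrocytes form a firmly attached layer, while microglia sit loosely on top, so two hours at 200 rpm normally yields predominantly microglia. As a rough calculation, even if astrocytes supplied 10% of the RNA, the ratio would fall only from 10 to 9.1, a shift of about 0.14 cycles that is within ordinary qPCR variation. Such carryover could not create the stronger microglial response. The leucine methyl ester treatment, meanwhile, depletes microglia from the astrocyte cultures.

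The design suits the question. Treat the four litters as biological replicates, compare reference-normalized levels between the stimulated populations, and report each population's induction over PBS separately, since that also depends on its baseline.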